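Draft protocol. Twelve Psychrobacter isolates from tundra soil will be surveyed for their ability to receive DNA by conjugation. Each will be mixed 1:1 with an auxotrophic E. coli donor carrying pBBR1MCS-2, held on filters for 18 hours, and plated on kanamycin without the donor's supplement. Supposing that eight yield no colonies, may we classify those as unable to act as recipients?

Comments. The assay scores entry through an outcome that also demands long-term inheritance. Hosts differ in which origins they can use, so a cell that takes up DNA readily may still score zero. Your eight could be good recipients, and the survey would understate gene exchange.

This particular vector can fail to establish in Psychrobacter, probably through failed replication, and a native replication module can restore its usefulness. Published experience is inconsistent, with success in at least one strain, so test each isolate.

1. Use an empty, mobilizable shuttle with a Psychrobacter replicon as the main probe, with pBBR1MCS-2 alongside.
2. Calculate transconjugants per recipient, and verify intact plasmid.
3. Count isolates that accept only the shuttle as capable recipients.
4. Where both fail, check the donors against a permissive host, then examine selection, restriction and other replicons before classifying.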